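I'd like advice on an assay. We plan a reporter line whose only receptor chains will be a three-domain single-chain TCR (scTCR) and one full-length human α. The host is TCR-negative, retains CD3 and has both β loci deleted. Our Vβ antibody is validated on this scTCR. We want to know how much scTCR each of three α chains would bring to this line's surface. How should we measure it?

Antibody recognition of the single-chain format is already settled by your validation. The setup does recall a familiar trap, in which two proteins tested in isolation associate far more than they would among rivals. Nearly any lone α rescues an scTCR. For constructs bound for T cells, rejection should therefore depend on mispairing that survives β and the intended Cα, with Vα replacement measured as binding restored to a CDR3α-silenced version by parental α.

That overestimate arises only when the destination contains competitors that the test lacks. Your finished line will have neither β nor separate Cα, so uncontested pairing is exactly the quantity you want.

Simply coexpress the scTCR with each α in that host, stain Vβ, and subtract the scTCR-alone background. Compare the three across replicates, with no competitors added.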